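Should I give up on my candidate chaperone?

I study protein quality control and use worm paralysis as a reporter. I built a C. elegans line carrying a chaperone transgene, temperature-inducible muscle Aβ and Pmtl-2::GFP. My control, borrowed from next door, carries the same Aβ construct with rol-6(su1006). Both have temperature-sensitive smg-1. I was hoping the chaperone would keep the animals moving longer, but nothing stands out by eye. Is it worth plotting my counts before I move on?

Best answer: Keep the candidate for now, because that control could be hiding a benefit. You might expect rolling worms to succumb sooner, yet with inducible muscle Aβ they paralyze later than their intestinal GFP counterparts. A protected GFP line can thus end up level with an unprotected Roller. Plotting your existing counts cannot separate the two influences.

1. Above all, get a reference carrying wild-type Aβ, Pmtl-2::GFP and the same smg-1 allele, without the added chaperone.
2. Move synchronized third-stage larvae of both GFP lines from 16°C to 25°C. Pilot two-hourly scoring from 12 hours, since your neighbors' schedule may miss the onset.
3. Use three populations and over 100 animals in total per genotype, and do at least three runs.
4. Within each run, calculate T50(chaperone) minus T50(GFP reference), where T50 is the time when half are paralyzed. Positive values suggest protection, subject to an immunoblot check of Aβ levels.

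Don't salvage the old counts with an assumed offset. The Roller delay is known from few strains, and integration site or copy number may contribute.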